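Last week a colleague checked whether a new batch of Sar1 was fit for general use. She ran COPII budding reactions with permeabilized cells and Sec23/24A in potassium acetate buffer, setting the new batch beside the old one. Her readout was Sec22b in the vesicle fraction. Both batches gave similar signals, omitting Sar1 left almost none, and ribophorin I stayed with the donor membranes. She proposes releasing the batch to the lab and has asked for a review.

Rejecting this test because of its acetate buffer would discard a sound result. Acetate matters when probing the Sec24 B site, where it binds the arginines that recognize export-signal carboxylates and weak ligands such as 4-phenylbutyrate. Those experiments call for chloride throughout.

Her readout, however, is Sec22b, which Sec23/24A captures through a separate site, and her question concerns Sar1 activity. Acetate buffers support such routine budding. She should keep the buffer, subtract the signal obtained without Sar1, express the new batch's activity relative to the old, and release it as proposed.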